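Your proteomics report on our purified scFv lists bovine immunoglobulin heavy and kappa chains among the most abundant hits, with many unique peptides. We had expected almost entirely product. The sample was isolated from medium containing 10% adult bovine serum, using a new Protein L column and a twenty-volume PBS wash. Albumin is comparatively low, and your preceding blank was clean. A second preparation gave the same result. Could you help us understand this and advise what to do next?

The most likely explanation is that bovine antibody from the serum is co-purifying with your scFv. Protein L is generally listed as not binding bovine immunoglobulin, but adult serum contains so much that retaining a small fraction is enough. Prominent kappa chains suggest selective capture, because cattle antibodies are mostly lambda. Low albumin argues against poor washing, while the new column, clean blank and repeat result make carryover unlikely.

We suggest these steps:

1. Run a non-reduced gel to estimate the contamination, since peptide counts do not measure mass fraction. IgG runs near 150 kDa, whereas on reduced gels its light chain can overlap your scFv. Also look near 50 kDa, as some kappa may be present as free dimers.
2. Purify unused complete medium the same way. Recovering immunoglobulin would confirm the source.
3. Rescue existing material by passing it over Protein G in PBS and keeping the flow-through, checking recovery. Most IgG binds, while your scFv, lacking an Fc, should pass. This misses IgM, IgA and free kappa chains, so follow with Superdex 75 and check fractions on a gel before pooling. Kappa dimers can coelute with scFv dimers or a tandem scFv. Nickel resin is another option if it is His-tagged.
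4. For future batches, rinse the cells and collect in serum-free medium, or use ultra-low IgG fetal serum if necessary. Clean the column first. Longer PBS washes are unlikely to help.

Please remeasure the concentration after cleanup, because your current A280 includes the bovine antibody and any potency calculated from it will be understated. We can then check the cleaned sample alongside the medium-only eluate.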